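An anaerobic chamber holds only a few percent hydrogen. Stain a gel for hydrogen-using enzymes in there, and a major complex can stay invisible, as though it had never assembled. Under pure hydrogen it appears, probably because different forms need different amounts of gas to become active.

Now picture embryonic neurons on stripes of a guidance protein. A coating that repels one population leaves another scattered evenly. With five times more protein, those apparently indifferent cells gather on the stripes. In both cases, an input sufficient for one responder hides another.

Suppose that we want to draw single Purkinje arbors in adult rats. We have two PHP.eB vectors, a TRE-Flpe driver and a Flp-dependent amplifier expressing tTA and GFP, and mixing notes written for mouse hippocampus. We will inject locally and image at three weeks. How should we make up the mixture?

Our only guidance comes from another responder, whose threshold may be far lower. The driver is our hydrogen or our stripe protein, since its leaky Flpe must start a feedback loop before a cell lights up. Follow the notes, and we might dismiss a workable method. Unlike the gel, though, we cannot simply saturate, because crowded arbors are untraceable.

In mice, Purkinje cells label sparsely at a driver:amplifier ratio near 1:30, which is 30–300 times more driver than CA1 needs. For rats that is only a lead, so pilot 1:10, 1:30, 1:100 and 1:1,000. Activation falls nonlinearly with genomes per cell, so hold the amplifier at 60% of the volume and vary only the driver. Include a constitutive red marker to check infection, and choose the ratio giving separable arbors just off the injection centre.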